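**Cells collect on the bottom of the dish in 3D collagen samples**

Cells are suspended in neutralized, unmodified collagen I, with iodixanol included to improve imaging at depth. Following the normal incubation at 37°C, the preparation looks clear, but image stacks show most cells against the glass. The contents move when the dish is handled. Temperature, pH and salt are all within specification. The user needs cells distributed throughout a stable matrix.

**Cause:** Combining all ingredients before warming is customary, but it treats iodixanol as inert. Iodixanol reversibly inhibits collagen fibril formation at levels as low as 3%, while matching cells requires about 22% w/v. The cells sink because no network develops.

**Remedy:** Recast without iodixanol and incubate for 30–60 minutes at 37°C. Once the sample is solid, apply isotonic medium containing about 22% iodixanol and renew it two or three times. Budget approximately one hour for a 1 mm layer and four for 2 mm. Image in that solution.

If iodixanol is required during setting, use a covalently cured material, such as norbornene-modified collagen with thiolated gelatin and LAP, exposed at 405 nm.

**Verification:** Support for this diagnosis is limited to bovine collagen, and the response of preformed fibrils is unknown. Run cell-free untreated, post-soaked and premixed controls. Assess them mechanically, because transparency does not prove failure. Flow in the premixed control alone implicates iodixanol. Check gel integrity over the intended imaging time, followed by cell viability and spreading.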